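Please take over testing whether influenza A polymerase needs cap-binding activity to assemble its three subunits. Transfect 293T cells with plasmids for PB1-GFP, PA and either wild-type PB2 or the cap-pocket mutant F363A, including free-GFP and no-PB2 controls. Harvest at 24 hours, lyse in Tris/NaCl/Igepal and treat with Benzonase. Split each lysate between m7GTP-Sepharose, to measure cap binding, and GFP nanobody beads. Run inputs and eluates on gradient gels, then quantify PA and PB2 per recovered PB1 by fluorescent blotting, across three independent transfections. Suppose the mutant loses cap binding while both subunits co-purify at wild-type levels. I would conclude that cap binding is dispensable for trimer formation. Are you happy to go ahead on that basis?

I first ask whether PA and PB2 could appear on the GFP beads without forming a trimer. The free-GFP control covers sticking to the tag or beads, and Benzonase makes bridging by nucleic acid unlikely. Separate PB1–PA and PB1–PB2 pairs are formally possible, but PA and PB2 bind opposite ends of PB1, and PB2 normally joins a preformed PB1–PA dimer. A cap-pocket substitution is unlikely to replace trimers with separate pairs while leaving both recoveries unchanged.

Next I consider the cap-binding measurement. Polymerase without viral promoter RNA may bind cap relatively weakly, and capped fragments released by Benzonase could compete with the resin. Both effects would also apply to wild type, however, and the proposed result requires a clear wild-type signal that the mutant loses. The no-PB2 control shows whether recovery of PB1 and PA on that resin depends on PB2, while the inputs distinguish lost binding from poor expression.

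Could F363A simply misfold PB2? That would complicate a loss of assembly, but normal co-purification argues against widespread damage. The substitution could still disturb something besides cap binding, such as contact with a host partner. Would that matter here? A second defect misleads when a mutant changes an outcome, such as mobility or transcription, and the change is credited to the targeted activity. Your conclusion rests on assembly staying the same while loss of cap binding is measured in the same lysate. Whatever else the mutant has lost, it would still have formed trimers without normal cap binding.

Overexpression could conceal a modest change in affinity or assembly rate, but the claim is only that the complex can form, and both versions share the tag and expression conditions.

I am happy to go ahead as planned. If the mutant loses cap binding while PA and PB2 co-purify at wild-type levels, I would conclude that cap binding is dispensable for trimer formation in these cells.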